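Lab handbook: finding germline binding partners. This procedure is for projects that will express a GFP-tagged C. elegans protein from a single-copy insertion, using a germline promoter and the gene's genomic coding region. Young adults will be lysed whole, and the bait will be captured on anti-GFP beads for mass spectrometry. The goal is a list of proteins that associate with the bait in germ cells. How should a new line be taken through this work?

Whole-animal lysis leaves the transgene as your only source of tissue specificity. Genomic rme-2 under the germline mex-5 promoter can also give intestinal signal. Your bait may behave differently, but any in the gut could bring down gut partners.

1. Before scaling up, image whole transgenic and age-matched untagged worms with identical settings in green and red. The controls are essential because gut granules autofluoresce.
2. Compare intestinal cells away from the gonad, to avoid light from germ cells. A clear excess in green alone shows that the tag is present. Matching brightness and pattern indicate autofluorescence.
3. If the tag is there, first try cDNA with synthetic introns at the same locus. This tests one possible source, the native introns, while holding the promoter and site constant.
4. Reimage and retest mutant rescue, because the replacement must be both confined and functional. If gut signal persists, examine the promoter, remaining sequence, site and transfer from the germline.
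5. Grow the large culture from a line whose gut matches the controls, and process untagged worms alongside it to identify bead background.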